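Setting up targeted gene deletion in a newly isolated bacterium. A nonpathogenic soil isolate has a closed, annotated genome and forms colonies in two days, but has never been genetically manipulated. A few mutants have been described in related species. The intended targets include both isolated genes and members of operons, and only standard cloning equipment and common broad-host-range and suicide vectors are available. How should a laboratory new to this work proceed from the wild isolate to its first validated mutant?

Establish selection and DNA delivery first, then make an unmarked deletion by two-step allelic exchange. Allow about two months.

1. Freeze the isolate, and take starting conditions from work on its relatives, including how your target loci were disrupted.
2. Test kanamycin, gentamicin and tetracycline at roughly 5 to 100 µg/mL, plating dense cultures to reveal spontaneous resistance. Check tolerance of 5 to 10% sucrose.
3. Conjugate in a broad-host-range plasmid, such as a pBBR1 derivative, from a diaminopimelate-requiring donor such as WM3064. Mate overnight at 30°C with diaminopimelate, then select without it. If transfer fails, vary ratios, try electroporation and check the genome for restriction systems.
4. Choose an isolated, nonessential first target, ideally with an easy phenotype. Clone 750 to 1,000 bp flanks into a sacB suicide vector such as pK18mobsacB. Keep deletions in frame, preserving overlaps and downstream ribosome binding sites in operons.
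5. Scale up the mating, since integration is much rarer than transfer, and confirm integrants by PCR.
6. Grow without antibiotic, plate on sucrose and screen 20 to 50 antibiotic-sensitive colonies with primers outside the flanks. If sacB fails, try rpsL or pheS counterselection. Recovering only wild type suggests the deletion is harmful, but the target may be dispensable, since even in-frame deletions can lower downstream expression. If essential genes follow, try permanently replacing the target with a resistance cassette facing the operon's direction, with no terminator. Its promoter may sustain their expression, which RT-qPCR can check.
7. Sequence the mutant's genome, keep two independent clones and complement the phenotype using the plasmid from step 3, alongside an empty-vector control.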